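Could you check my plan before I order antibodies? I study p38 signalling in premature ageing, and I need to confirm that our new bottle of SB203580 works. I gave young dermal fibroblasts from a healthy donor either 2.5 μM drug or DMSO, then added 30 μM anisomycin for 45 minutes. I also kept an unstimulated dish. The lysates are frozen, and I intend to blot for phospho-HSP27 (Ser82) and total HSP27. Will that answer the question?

Yes, those antibodies suit this experiment. Phospho-HSP27 misleads when Ser82 stays phosphorylated independently of MK2, the kinase linking p38 to HSP27. That appears to happen in Rothmund–Thomson fibroblasts grown continuously in SB203580, where you would instead look for loss of the upper, activated band on a total MK2 blot. Your cells come from a healthy donor and were stimulated briefly with anisomycin. That response runs through p38 and MK2, so the usual readout applies.

1. Load equal amounts of protein from all three conditions on one gel.
2. Probe for phosphorylated and total HSP27, keeping the exposures below saturation.
3. Divide the phosphorylated signal by the total signal for each sample.
4. Check that anisomycin raised this ratio above the unstimulated value, since you need a response before you can test whether it is blocked.
5. Accept the bottle as active if the drug clearly suppresses that rise.

If the rise survives treatment, check the stock concentration and your dilution, then repeat with freshly prepared drug.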